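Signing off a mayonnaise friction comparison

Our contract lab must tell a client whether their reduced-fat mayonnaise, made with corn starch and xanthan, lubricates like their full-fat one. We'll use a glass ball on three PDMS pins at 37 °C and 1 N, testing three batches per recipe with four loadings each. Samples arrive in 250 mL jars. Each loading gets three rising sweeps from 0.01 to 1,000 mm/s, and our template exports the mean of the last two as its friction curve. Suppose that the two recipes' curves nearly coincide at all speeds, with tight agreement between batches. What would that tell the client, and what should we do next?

Matching curves could mean that your client's recipes lubricate alike, or that the test has made them alike before recording the result. Tight agreement between batches argues against noise hiding a large difference, but a consistent artefact would repeat just as well.

One possibility is that the glass and PDMS dominate the friction. That could happen at the slowest speeds, but across five decades the sample should increasingly enter and separate the contact, so an entirely insensitive measurement is unlikely.

Sample history is harder to dismiss. Both exported sweeps come after the loading has already been driven to 1,000 mm/s at 37 °C. That treatment can coalesce droplets, break down swollen starch and throw bulk material away from the contact. PDMS readily holds oil, and even a reduced-fat recipe contains ample oil to coat so small an area. Both products could then be running on similar oil films, although they behaved differently when fresh. Discarding the first sweep is reasonable for a stable liquid, but here it removes the only sweep that starts with intact mayonnaise. That sweep may include some running-in of the pins, but you have twelve loadings per recipe, and running-in alone should not separate them by recipe.

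Saliva is a further limit if the client means lubrication during eating. Amylase attacks corn starch, so even a true match on this rig would not establish a match in the mouth.

The result would show similar friction after heavy shearing, without saliva, and would not establish equal mouthfeel. There is a real, unproven risk that the first sweep erased a difference. Before signing off, export the first sweeps separately and compare recipes with batch as the replicate. Base your verdict on the fresh products on that comparison, labelling the template curves as presheared.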